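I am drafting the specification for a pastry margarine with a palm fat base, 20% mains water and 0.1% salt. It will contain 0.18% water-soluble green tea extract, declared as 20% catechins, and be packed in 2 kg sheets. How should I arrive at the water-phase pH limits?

Your declaration covers just a fifth of that ingredient, and predictions from a label miss whatever the rest contributes. Dairy lactoferrin powder, for example, can inhibit yeasts far better than the pure protein, probably owing to fragments within it.

Calculating from your catechins would give pH 6 to 7, and limits set there could reject every correctly made batch. Commercial green tea extract can be much more acidic, possibly because acid is added to preserve it. Pencil in about 4.3, remembering that this comes from a single product.

Set the limits from the whole preparation. Dissolve your lot in your mains water at 9 g/L, which is the dose divided by the water fraction, and measure the pH. Then melt finished margarine at 80 °C, draw off the water and read it at room temperature beside an extract-free control.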